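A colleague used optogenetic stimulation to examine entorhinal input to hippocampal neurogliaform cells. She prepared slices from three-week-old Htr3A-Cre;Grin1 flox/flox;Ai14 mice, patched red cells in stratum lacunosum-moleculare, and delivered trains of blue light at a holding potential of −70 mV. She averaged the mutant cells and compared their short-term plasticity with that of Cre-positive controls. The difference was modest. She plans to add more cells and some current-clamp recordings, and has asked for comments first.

Red cells in this cross are a mixture, in which only about one in four lacks synaptic NMDA current and about one in two keeps an NMDA/AMPA ratio above 1. That holds whether light or an electrode excites the axons, so her average may show only half the real effect. Using juveniles offers no protection, because the mixture is much the same as in neonates. Nor can she rely on the allele's nearly complete loss under Nkx2.1-Cre, since each driver needs its own calibration.

She should finish every new voltage-clamp recording by classifying the cell. Under GABA receptor blockade, she should take the AMPA peak at −70 mV, add an AMPA antagonist, and take the NMDA peak at +50 mV with an identical flash. The second divided by the first is the ratio. AP5 should abolish the remaining current in a test subset. Raw NMDA amplitudes also deserve a look, because enlarged AMPA responses lower the ratio too.

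The dividing line should be the lowest ratio in controls of the same age and lineage, obtained with her optical protocol. She can then graph plasticity against ratio, showing all controls, and summarize cells on either side separately. Twelve hypofunctional cells will cost about 24 recordings, and twelve null cells about 48.

The escapers are worth keeping, as they share a slice with the affected cells. She should also patch unlabeled neurogliaform neighbors. Normal plasticity in both groups, with a change in low-ratio cells, would favor a cell-autonomous effect, whereas a common shift would point to the circuit.

For current clamp, she needs a stand-in checked against the ratio in the same cells. A spontaneous excitatory event rate above the control maximum, roughly 4 Hz in juveniles, is a candidate, but event rate then cannot be an outcome.

The expected fractions are thinly supported and the reason for escape is unknown. Her first recordings should update the budget, and she should describe the groups by function without claiming their genotypes.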